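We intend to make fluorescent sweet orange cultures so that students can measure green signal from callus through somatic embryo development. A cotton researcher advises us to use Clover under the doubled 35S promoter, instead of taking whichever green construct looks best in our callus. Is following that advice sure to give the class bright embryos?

Each image records reporter signal plus background in one line at one stage. A callus reading therefore cannot establish embryo brightness. In YZ1 cotton with pK7WG2.0 and doubled 35S, G3GFP starts bright and turns pale, while Clover stays bright. So yes, the advice works there, but orange needs its own check.

Subtracting empty-vector background isolates the signal, repeating the measurement after differentiation reveals its persistence, and using independent lines shows its consistency. Start with several Clover lines, image both stages at fixed, unsaturated settings, and give the class those with bright embryos.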